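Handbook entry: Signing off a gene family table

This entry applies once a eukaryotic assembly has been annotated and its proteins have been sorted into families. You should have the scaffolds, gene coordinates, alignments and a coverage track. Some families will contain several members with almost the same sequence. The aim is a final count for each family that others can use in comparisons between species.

The customary approach accepts every complete gene model with normal coverage. Its flaw is that a large endogenous DNA virus can supply such a model, even a spliced one, at every insertion. How often this happens is unknown, so check your own loci.

1. Align the regions surrounding near-identical members and compare them with known viruses and repeats. Shared neighboring genes may mean that something larger was copied.
2. Extend a consensus of the shared region to both ends, preferably from at least three loci. The element may span hundreds of kilobases, so a short window can miss its viral genes.
3. Look for viral polymerase, capsid and envelope proteins with profiles, because they can be highly divergent.
4. Divide the element's nonoverlapping matched length by its consensus length, and check against half its host junction count. A copy number resembling the number of near-identical genes suggests one passenger per element.
5. Locate every member, because matching totals are not proof. Tabulate virus-borne, host and unresolved copies separately.
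6. Screen each species, since viral content varies, and then assess only host copies for allelism and duplication.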